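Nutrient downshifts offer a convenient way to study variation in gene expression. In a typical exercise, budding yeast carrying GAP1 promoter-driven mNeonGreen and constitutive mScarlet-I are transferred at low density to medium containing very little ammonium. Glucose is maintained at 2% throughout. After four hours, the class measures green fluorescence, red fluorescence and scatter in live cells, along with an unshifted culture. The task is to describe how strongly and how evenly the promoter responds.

Use the ordinary two-color ratio. It becomes misleading when glucose is removed or exhausted, because a subset of cells acidifies and loses mNeonGreen brightness while retaining mScarlet-I. That situation calls for a red reporter divided by forward scatter. Here glucose remains plentiful, and a few hours of nitrogen limitation is not expected to divide cells by pH.

Gate single cells, subtract autofluorescence, and calculate green/red for each. Compare the median with that of the unshifted culture to estimate induction, and inspect the distribution's width and shape to judge uniformity.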